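A transposon partly disables the regulator Hap1 in standard laboratory yeast, raising its free heme. A sensor baseline taken from that yeast therefore makes strains with working Hap1 seem short of heme, although they are healthy.

An inbred fly stock can likewise make a poor yardstick, because many of its embryos arrest very early. Mutant mothers compared only with that stock can seem unaffected, since two different failures give similar hatch rates.

In both cases, an unexamined property of the reference becomes a conclusion about something else.

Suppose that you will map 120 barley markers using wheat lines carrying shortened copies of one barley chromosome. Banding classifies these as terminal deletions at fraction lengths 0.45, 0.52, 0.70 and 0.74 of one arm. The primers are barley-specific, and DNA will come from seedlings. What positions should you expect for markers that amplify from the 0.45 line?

Again a stock is known mainly by its label, so anything unlisted in it will be attributed to the subject of the test.

| Reference | Unlisted property | Misreading |
|---|---|---|
| Laboratory yeast | Raised heme | Healthy cells seem deficient |
| Parental flies | Early arrest | Mutation seems harmless |
| 0.45 line | Possible distal fragment | Distal marker seems proximal |

Most positives should lie inside 0.45, but some could belong near the tip. The wheat deletion 4AL-13 retains a distal fragment too small to see by banding. For these barley chromosomes that is only a suspicion. Unlike a shifted heme baseline, it would affect particular markers, so each needs checking.

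Score the other three lines too, and call a marker proximal to 0.45 only when all four retain it. Presence at 0.45 with absence at 0.52 calls for a retest, and many markers sharing that pattern suggest a rearrangement or misordered breaks. Reconstruct each line's content from the full table, choosing the order that best nests the marker sets, even if 0.70 and 0.74 change places.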